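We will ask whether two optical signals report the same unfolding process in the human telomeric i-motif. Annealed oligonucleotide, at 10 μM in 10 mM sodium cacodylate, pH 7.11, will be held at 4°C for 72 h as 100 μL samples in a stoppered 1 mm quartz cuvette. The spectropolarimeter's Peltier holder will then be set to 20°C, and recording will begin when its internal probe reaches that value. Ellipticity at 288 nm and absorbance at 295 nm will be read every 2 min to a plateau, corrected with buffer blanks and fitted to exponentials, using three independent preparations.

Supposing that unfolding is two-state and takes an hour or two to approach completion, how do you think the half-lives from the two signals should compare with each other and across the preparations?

The two half-lives should agree within fitting error, and the three preparations should give similar values, roughly 10 to 25 minutes if completion takes an hour or two.

In a two-state process, ellipticity at 288 nm and absorbance at 295 nm are both linear functions of the folded fraction. Both will fall with different amplitudes but the same rate constant. Because unfolding is first order, modest differences in concentration or initial folded fraction will change the amplitude without changing the half-life. Small differences in pH or temperature will produce some scatter between preparations.

The sample could still be slightly cold when the holder's probe reaches 20°C, but 100 μL in a 1 mm quartz cell should catch up within roughly a minute or two. That affects only the first point or so of a much longer decay, and both signals share the lag, so it will not alter the comparison. The design is suitable, and matching half-lives would support both signals reporting the same unfolding process.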